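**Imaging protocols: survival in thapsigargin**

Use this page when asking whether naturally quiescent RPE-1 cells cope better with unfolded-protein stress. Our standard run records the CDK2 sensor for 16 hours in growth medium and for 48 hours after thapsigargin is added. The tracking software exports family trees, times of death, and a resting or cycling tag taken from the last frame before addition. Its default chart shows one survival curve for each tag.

A quick reading of overlapping curves would dismiss protection, although many cells tagged as cycling may have survived by becoming quiescent afterward.

1. Follow CDK2 to the end, because stress changes cell states.
2. Plot initially quiescent, newly quiescent and continuously cycling lineages separately, with their shares, because pooling the last two can erase most of the gap.
3. Recheck using only deaths after a fixed classification time, because switching requires staying alive.
4. Compare wild type with p21 knockouts, which lack spontaneous quiescence, in drug and vehicle. Extra drug-dependent knockout death supports protection without proving it.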